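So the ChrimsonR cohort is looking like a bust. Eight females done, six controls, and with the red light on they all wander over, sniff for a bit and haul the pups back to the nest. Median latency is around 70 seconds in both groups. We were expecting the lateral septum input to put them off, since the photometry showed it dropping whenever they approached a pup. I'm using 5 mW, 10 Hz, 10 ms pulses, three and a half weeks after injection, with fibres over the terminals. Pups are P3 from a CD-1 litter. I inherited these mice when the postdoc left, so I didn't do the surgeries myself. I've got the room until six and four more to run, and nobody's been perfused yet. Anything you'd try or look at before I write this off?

Don't write it off until you've seen the brains. With surgeries you can't vouch for, my first suspect is poor expression or misplaced fibres, and three and a half weeks is also early for terminals. Next is too little drive, or previous pup experience, since uniformly quick retrieval makes me wonder whether they've done this before. In virgins, even one unstimulated encounter can establish parenting that stimulation no longer overrides, though that's uncertain for septal inputs. It may also be a true negative, since a dip during approach doesn't mean that activating the input will prevent it.

Before the next mouse, measure power through the patch cord and a spare implant, check the pulses, and confirm that the light starts before the pups go in. Check the surgery records for virus, genotype and coordinates too, and ask the postdoc about litters, pup screening, baselines or photometry in these mice.

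Run the last four unchanged so the cohort stays comparable. Then, if time and your protocol allow, retest a few from each group at 20 Hz and 10 mW as a pilot. Keep the videos, since sniffing, dropped pups and nest time can change while latency doesn't. If today was their first encounter, add a light-off and then a light-on day before perfusing, since a deficit may only emerge as controls improve.

Then stimulate two opsin mice and two controls without pups and perfuse 90 minutes later. Look for labelled septal cells, axons under the fibre tips and altered Fos, though an inhibitory input may not raise it. Keep the rest alive. If placement is good but axons are faint, retest at six weeks. Misses mean new surgeries. If everything looks right, confirm transmission in slices and try real-time place avoidance before accepting the negative. If they had already met pups, also test naive females with the light on, off, then on across three days.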